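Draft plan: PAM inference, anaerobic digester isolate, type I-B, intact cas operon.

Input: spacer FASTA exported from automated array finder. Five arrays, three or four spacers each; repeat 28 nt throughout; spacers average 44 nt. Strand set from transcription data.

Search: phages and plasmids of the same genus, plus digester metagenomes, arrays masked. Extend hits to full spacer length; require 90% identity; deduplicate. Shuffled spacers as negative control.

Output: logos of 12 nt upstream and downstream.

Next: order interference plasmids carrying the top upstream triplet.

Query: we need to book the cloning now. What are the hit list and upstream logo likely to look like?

The search design handles several common problems. Transcription data settle the strand, masking removes matches to other arrays, and deduplication limits domination by one phage. Having only fifteen to twenty spacers will restrict the yield, but need not distort it.

The lengths are more troubling. Type I-B spacers usually run in the middle to upper thirties, with repeats commonly near 30 or 37 nt. A 28 nt repeat plus a 44 nt spacer gives a period of 72 nt, which also fits a repeat of 36 or 37 nt and an ordinary spacer. With so few repeats per array, one degenerate terminal copy could make the finder trim the repeat and assign about eight of its bases to every spacer.

Those bases would have no reason to match a phage. At 90% identity, a 44 nt query tolerates four mismatches, whereas eight unrelated bases contribute about six. Most perfect protospacers would therefore be rejected, and the shuffled control would not reveal the loss.

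The logo depends on which end carries the extra sequence. Terminal repeats tend to diverge at the end farthest from the leader, so trimming would probably leave repeat bases at the 5' end of each spacer. The real PAM would then lie inside the extended alignment, and the upstream window would miss it. Extra bases at the 3' end would leave the PAM correctly placed but poorly sampled.

The likely result is a nearly empty hit list and a flat or noisy upstream logo whose top triplet is unreliable. Miscalled boundaries are probable, though lengths alone cannot prove them. Before ordering, align the oriented spacers at each end, return any shared bases to the repeat, and rerun the search. The cloning slot can be booked now, provided the insert sequences wait for that rerun.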